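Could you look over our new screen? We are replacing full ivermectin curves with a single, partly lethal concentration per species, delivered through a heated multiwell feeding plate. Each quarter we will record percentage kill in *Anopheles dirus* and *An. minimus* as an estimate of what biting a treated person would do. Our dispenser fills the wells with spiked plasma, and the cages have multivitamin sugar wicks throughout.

Load the wells with spiked fresh whole blood. Whatever the feeder, plasma gives too little kill in *An. dirus* and too much in *An. minimus*, so one adjustment cannot serve both, and blank wells reveal nothing.

Also replace the vitamin wicks with 10% sucrose 48 hours after emergence. Longer access can make *An. dirus* look tolerant, whereas two days on 5% syrup with 5% sucrose largely avoids this and may keep more controls alive. Since that benefit is tentative, include a sucrose-only cage in your first screen.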